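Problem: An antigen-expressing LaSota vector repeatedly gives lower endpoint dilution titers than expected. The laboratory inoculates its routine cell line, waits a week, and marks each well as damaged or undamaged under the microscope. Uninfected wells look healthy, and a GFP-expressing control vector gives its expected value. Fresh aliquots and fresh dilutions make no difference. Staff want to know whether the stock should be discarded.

A titer scored by eye counts only infections that visibly change the culture. That visibility depends on the construct, cells and medium, so a passing GFP control does not clear the assay. Vaccine vectors may produce mere isolated rounding in HEK293 and no discernible change in DF-1.

Remedy: Keep the stock and repeat the measurement on adherent Vero cells.

1. Plate 15,000 cells per well in serum-free VP-SFM plus glutamine.
2. After overnight attachment, substitute 100 µL of virus dilution with 1 µg/mL TPCK-trypsin. Mocks receive the same trypsin.
3. Hold at 37°C, and score cell aggregates or monolayer disruption against mocks on days 4 and 7.
4. Calculate the 50% endpoint as before from these new scores.

Verification: This recommendation rests on few constructs, so test the old and new conditions together, with three plates each. Variation of about a third between plates is ordinary. A consistently higher Vero titer with healthy mocks points to undercounting in the routine assay. If both remain low, investigate the stock.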